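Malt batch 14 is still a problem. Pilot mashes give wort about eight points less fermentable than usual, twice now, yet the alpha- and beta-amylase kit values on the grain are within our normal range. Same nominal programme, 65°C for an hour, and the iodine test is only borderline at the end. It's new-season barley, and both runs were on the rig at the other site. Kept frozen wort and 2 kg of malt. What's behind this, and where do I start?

My best bet is that the other rig mashes hotter than it reads. Beta-amylase dies quickly at 68 to 70°C, so a few degrees or local overheating can cost that much fermentability with perfectly good malt. Start by checking a mash there with a calibrated thermometer, at mash-in and throughout, including near the heater. Check the mill gap and pH too, aiming for about 5.4 to 5.6 on a cooled sample.

Next likeliest is a higher starch gelatinisation temperature, common after a hot growing season. Starch then becomes available only as beta-amylase is fading, which would fit the borderline iodine test. Poor modification can also restrict access, and enzyme kits would miss both.

To separate rig from malt, mash batch 14 beside a good batch on your own rig, using 50 g portions in duplicate, and run forced fermentations with the same yeast. If both are normal, correct the other site's setup. If only batch 14 fails, get gelatinisation measured by DSC, plus friability and wort beta-glucan. For high gelatinisation temperature, try rests at 63, 67 and 72°C. For poor modification, mill finer and add a 50°C rest. Blending is the fallback.

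Run HPLC sugars on the frozen wort if you can. Low maltose with high dextrins confirms a mashing problem, whereas a normal profile points to the fermentation test.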